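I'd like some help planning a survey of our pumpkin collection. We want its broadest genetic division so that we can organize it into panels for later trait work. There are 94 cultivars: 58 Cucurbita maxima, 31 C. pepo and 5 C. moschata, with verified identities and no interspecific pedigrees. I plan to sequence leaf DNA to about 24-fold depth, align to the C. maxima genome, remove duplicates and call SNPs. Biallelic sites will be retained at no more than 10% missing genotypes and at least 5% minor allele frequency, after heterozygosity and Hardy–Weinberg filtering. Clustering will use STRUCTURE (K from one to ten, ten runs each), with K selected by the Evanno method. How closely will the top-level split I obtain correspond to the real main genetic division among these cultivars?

Let's draw the expected tree first. C. pepo and C. moschata are closer to each other than either is to C. maxima. With no interspecific pedigrees, our main division should separate the 58 maxima from the rest. STRUCTURE responds to allele frequency differences at the retained sites, so we need to ask whether that signal survives.

The biggest concern is Hardy–Weinberg filtering. Applied to pooled species, it removes fixed differences because they have no heterozygotes. To change our answer, though, it would have to remove nearly all the moderate differences too. Take an allele at 25% in pepo and absent elsewhere. Its pooled frequency is roughly 8%, and pooling produces a heterozygote deficit of roughly 18%, which passes usual thresholds with 94 samples. We should retain thousands of comparable sites, ample to separate the two large species, although distances will be compressed.

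Next, could mapping to maxima create the split? Divergent reads map less well, but 24-fold depth and the missingness limit largely restrict us to regions callable in both major species. Remaining bias would mostly follow the real species boundary.

Finally, what would we see without a real division? Evanno often favours two clusters and cannot select one, so its peak alone proves little. But an unstructured collection would give diffuse memberships and little likelihood improvement over K = 1. Here we expect sharp memberships matching verified identities and a large improvement.

We should therefore get a close match to the real main division, most likely K = 2 with maxima separated from pepo. The five moschata will probably lean towards pepo or show mixed membership, reflecting their small number and the loss of their distinctive alleles during filtering. We can proceed, preferably applying any Hardy–Weinberg filter within species and thinning linked SNPs, and keep moschata as its own small set for trait work.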